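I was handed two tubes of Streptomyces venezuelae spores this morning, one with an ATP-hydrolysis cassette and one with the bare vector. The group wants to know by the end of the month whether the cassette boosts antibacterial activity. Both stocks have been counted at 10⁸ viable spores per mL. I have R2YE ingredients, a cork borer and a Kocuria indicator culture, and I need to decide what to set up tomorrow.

Normally I would grow confluent lawns, but a packed plate probably starves early and can start producing without any cassette. My control would then mask the very response I am looking for.

So I need about 10³ spores per plate, which means diluting 10,000-fold and spreading 100 µL. I must resist adding more when growth looks thin. Since other groups have had mixed results, I'll check the idea with 10⁴ and 10⁵ plates.

I'll pour 20 mL per 9 cm dish and leave out the phosphate supplement, as extra would repress both strains. They'll grow at 28 °C, with plugs taken from equally covered spots on days two, three and four. Cellophane duplicates will give me dry weights, in case the cassette just makes more mycelium.

What I want is steady growth with a barely active control, followed by an independent repeat. Equal zones at 10⁵ would settle nothing. I won't report a failure until I've run mycelium and agar extracts on the same LC-MS.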